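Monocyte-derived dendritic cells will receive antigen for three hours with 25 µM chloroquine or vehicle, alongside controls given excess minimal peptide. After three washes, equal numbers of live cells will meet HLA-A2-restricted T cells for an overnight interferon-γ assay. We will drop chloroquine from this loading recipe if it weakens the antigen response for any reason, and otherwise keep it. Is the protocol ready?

Drug toxicity could leave fewer presenting cells, but plating equal live counts takes care of that.

More interesting is the heavily stimulated control. A response at its ceiling can stay level while its machinery dwindles. This chloroquine exposure can lower surface HLA-A2 without altering the peptide response, probably because excess peptide saturates the T cells. That misleads anyone using the control to pin inhibition on endosomal processing.

Your decision, however, depends only on the net antigen response. HLA-A2 may well fall, but a weaker response rejects the additive whichever step is responsible. Proceed as drafted.

1. Pulse drug and vehicle groups side by side.
2. Wash, count and coculture.
3. Compare antigen responses, and drop chloroquine if it lowers them.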